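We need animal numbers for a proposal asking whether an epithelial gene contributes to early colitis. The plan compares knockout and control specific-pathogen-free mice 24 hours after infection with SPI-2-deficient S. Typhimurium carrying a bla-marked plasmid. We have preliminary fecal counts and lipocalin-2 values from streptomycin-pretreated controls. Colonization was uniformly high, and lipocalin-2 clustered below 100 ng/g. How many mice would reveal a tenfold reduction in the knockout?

Putting those values straight into a power calculation would size an experiment to detect the loss of inflammation that the controls never developed. They are below the 200 ng/g inflammation threshold.

To see why this matters, write control lipocalin-2 as B + I, where B is background and I is the infection-induced increase. If the knockout retains a fraction f of that increase, the observable log difference is:

Δ = log10[(B + I)/(B + fI)]

When I is much larger than B, f = 0.1 gives Δ near 1. As I approaches zero, so does Δ, however important the gene is.

The design must therefore make I large. High counts and intact SPI-1 do not ensure this, because early inflammation also depends on the microbiota left after pretreatment. Streptomycin and ampicillin deplete that community similarly but leave different survivors. With SPI-2 mutants, ampicillin can yield around 100 times more day-one lipocalin-2, although the trigger is unknown.

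The procedure follows from this.

1. Confirm the strain's existing ampicillin resistance, since drug remains in the gut.
2. Run a new pilot with the actual plasmid-bearing strain, as plasmids can affect virulence. Use littermates so that microbiota differences do not imitate a genotype effect.
3. Give both genotypes a single oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water.
4. After 24 hours, collect baseline feces, which should contain little lipocalin-2, and give 5 × 10^7 CFU orally.
5. One day later, check that controls have about 10^9 CFU/g feces, lipocalin-2 well above threshold and colitis on cecal histology.
6. Estimate s, the within-group standard deviation of log10 lipocalin-2. For 80% power at two-sided 5% significance, start with n ≈ 16s²/Δ² per group, and refine small answers with a t-based calculation.

Do not pool in the streptomycin values. Evidence for ampicillin's advantage is narrow, so let your own pilot set the expected response.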